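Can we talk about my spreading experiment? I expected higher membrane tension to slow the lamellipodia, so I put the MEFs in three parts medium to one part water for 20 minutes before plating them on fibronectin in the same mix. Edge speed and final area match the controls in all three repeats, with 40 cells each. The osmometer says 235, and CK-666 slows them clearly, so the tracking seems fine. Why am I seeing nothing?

Your cells probably aren't at higher tension when you plate them. Tension doesn't rise in proportion to dilution, so 235 mOsm may be too mild, and fibroblasts regulate their volume within minutes, so any rise may be gone after 20. The CK-666 result supports your tracking, but nothing yet shows that tension rose.

I'd plate in normal medium and swell them during fast spreading. Image every 5 seconds, record two minutes of baseline, then add one, two or three volumes of warm water to reach about 155, 105 or 80 mOsm. Neutrophil-like cells can buffer even half-strength medium, but evidence is mixed and MEFs may need less dilution, so check tether force if you can and use the mildest dose that raises it. Compare each cell's edge speed before and after, with an isotonic addition as the control. Final area can easily miss a brief stall.

The response should tell you what happened:

- A stall followed by recovery fits adaptation. Repeat at 235 to see whether your original dose was also too weak.
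- An effect only late in spreading suggests that spare membrane in folds and caveolae buffers the rounder cells, so shock at both stages.
- No effect despite obvious swelling calls for measuring tether force before concluding that tension doesn't matter.

For a quick check first, follow suspended cell diameter for 20 minutes in your current mix, bearing in mind that the most you'd expect is about a 9% increase.

If you do see slowing, compare against equally diluted medium restored to isotonic with sorbitol, since water also dilutes salts and serum. Severe swelling has other effects too, so confirm with substrate stretch if you need the strongest doses.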